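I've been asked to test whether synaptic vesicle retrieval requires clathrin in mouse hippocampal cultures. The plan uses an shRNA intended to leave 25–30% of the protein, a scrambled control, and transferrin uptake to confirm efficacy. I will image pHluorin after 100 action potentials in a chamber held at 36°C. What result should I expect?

Most people would worry that room temperature distorts endocytosis, but this chamber is warm.

My concern is that a partial removal is being asked to settle an absolute requirement. When a readout tops out on modest activity, a great deal can vanish unnoticed. Worms with severely reduced transmitter release can still produce normal muscle calcium peaks, probably because the muscle compensates.

Here the reassuring readout would be fluorescence decay. I expect poor transferrin uptake beside nearly normal retrieval, a pairing that would tempt me to dismiss clathrin wrongly.

The particular fact to remember is that retrieval can manage on a quarter of normal clathrin, which is already too little for most transferrin uptake, but crash at about an eighth, warmth notwithstanding. Losing the positive control doesn't establish that I've gone far enough. Not every lab sees this, so I need my own curve. I'll arrange a depletion series reaching 90% or more, sampled daily beyond 70%, and quantify clathrin against neighbouring untransfected cells. Then I'll plot uptake and initial retrieval slope against the amount remaining.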